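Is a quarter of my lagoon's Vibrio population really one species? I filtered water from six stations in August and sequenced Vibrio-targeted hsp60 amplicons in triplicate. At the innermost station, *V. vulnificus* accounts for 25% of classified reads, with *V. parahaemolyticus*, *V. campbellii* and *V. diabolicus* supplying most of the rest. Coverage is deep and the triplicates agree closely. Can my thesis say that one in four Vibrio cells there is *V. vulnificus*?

Best answer: The species you are quoting is one that this assay tends to overcount. For *V. vulnificus*, and also *V. cholerae*, a quarter of the reads could mean something nearer a tenth or an eighth of the cells. Your *V. diabolicus* may meanwhile be several times more common than it looks. Triplicates share the same bias, so neither their agreement nor extra depth will expose it.

Both overcounted species have one hsp60 copy per chromosome, making two. That may be part of the reason, but primer affinity could also be involved, and the inflation eases as efficiently amplified species take over. Dividing by two therefore won't calibrate your data. Do this instead:

1. Collect hsp60 sequences from genomes, trim them to your amplicon, and label both copies where present.
2. Discard off-target reads, which may be most of them. Start by requiring 90% identity to a Vibrio reference, as 80–85% can let *Photobacterium* in.
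3. Classify what remains and add the copies together for each species.
4. Count cells of your main species and make one even mixture and some uneven ones. Treat them like your filters from extraction onward. This is the step that matters most.
5. Use the even mixture to get each species' efficiency, e = read share / cell share.
6. Turn lagoon read shares r into cell shares with p_i = (r_i/e_i) / Σ(r_j/e_j). For species you couldn't calibrate, try a range of efficiencies and quote the interval.
7. Apply the same correction to the uneven mixtures, and judge your uncertainty by how far it misses.
8. Measure total Vibrio by qPCR, since stations with few vibrios yield few usable reads.

For now, write "25% of Vibrio reads, probably an overestimate of cell share." My rough sizes rest on limited work with one primer pair and are unverified in field samples. Your own mixtures could show a different or even opposite bias.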